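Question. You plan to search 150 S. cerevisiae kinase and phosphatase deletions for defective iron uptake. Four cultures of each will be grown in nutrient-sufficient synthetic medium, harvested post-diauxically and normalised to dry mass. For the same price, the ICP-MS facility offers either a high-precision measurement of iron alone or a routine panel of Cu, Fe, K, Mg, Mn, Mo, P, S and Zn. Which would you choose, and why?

Model answer. Unequal growth among the mutants might seem the main difficulty, but normalising to dry mass corrects for differing yields.

The choice turns on whether the size of a regulated pool reveals how well it is being supplied. Often it doesn't, because cells may protect their essential pools while leaving inessential ones uncontrolled. Iron is the protected pool here, and extra precision is little help if it scarcely changes. True uptake mutants could be recorded as normal.

I would choose the panel. Empirically, loss of high-affinity iron uptake can raise Mo, which yeast doesn't require, without significantly altering iron or the other essential trace metals. This pattern has no established mechanism and limited support, and some laboratories find reduced Fe or Cu. The panel catches either outcome.

I would verify the Mo response with FET3, FTR1 and CTR1 deletions and iron-limited wild type. I would then select strains with high Mo, low Fe or low Cu, starting at 3.5 robust standard deviations from the reference median. High Mo, alone or with low Fe or Cu, makes iron deficiency or poor copper supply the leading hypothesis. With low K and Mn, it points towards mitochondrial dysfunction. Candidates would be tested for iron-regulon induction, rescue by iron or copper, and growth on glycerol.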